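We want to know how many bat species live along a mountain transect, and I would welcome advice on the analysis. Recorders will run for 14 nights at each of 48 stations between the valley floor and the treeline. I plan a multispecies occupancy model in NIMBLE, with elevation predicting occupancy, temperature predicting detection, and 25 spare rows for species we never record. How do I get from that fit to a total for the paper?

An interval copied from the pooled summary could reflect where your chains began, and a high R-hat could be wrongly blamed on too few nights. For simulated communities without predictors, JAGS with a Beta(0.001, 1) inclusion prior gives its most extreme richness R-hats when surveys are almost complete. That makes the behaviour worth testing for in your NIMBLE model.

Run chains with the 25 spare species initially out of the community, plus one with them all in, and give each the same burn-in. If richness R-hat will not drop below 1.1, examine each trace and its frequency table of totals before adding iterations. Check the community-level occupancy and detection parameters separately, including the slopes.

If totals stay apart for long stretches or track their starts, say so and withhold the interval. Marginalising the inclusion indicators is the first thing to try, though it may not help. Some real datasets with predictors also give wide, inflated-looking totals, which suggest missed species without counting them.

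If the community parameters converge and every chain makes only short trips away from the recorded count, put that distribution and its R-hat in the paper.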